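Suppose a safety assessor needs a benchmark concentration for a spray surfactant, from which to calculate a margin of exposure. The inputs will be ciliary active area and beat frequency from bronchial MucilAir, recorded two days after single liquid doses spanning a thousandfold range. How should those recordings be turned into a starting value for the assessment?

Most people would accept frequency wherever enough of the image moves, then fit against dose. Consider what that assumes.

If M of N pixels register motion, active area is M/N, and frequency summarizes those M pixels. Neither calculation contains the fraction of cells alive. Both can read high in largely dead, surfactant-treated MucilAir, possibly through moving debris or surviving patches. Screening frequency by area therefore checks one motion signal against another, and can distort the benchmark and its margin.

The missing quantity must be measured separately on each filmed insert. Run resazurin after filming and calculate:

Viability (%) = 100 × (insert − blank) / (vehicle mean − blank).

Corroborate damage with lactate dehydrogenase release or histology. Plot both readouts against viability, then inspect low-viability videos that pass the area threshold. Report attached beating cilia as survivors, and exclude debris, drift or floating cells.

If false readings appear, try the unvalidated rule of dropping confirmed damaged inserts below 50% viability from both fits. Compare with 30%, 70% and no exclusions. Carry forward one benchmark if they agree, or the range if they differ, with viability alongside.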